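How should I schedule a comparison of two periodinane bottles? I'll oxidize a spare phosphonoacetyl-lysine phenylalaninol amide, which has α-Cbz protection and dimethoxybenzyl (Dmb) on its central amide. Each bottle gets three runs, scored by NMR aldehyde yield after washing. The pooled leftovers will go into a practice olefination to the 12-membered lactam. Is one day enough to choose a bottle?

Your substrate has a large substituent hard against a future reaction site, which can keep a chain's other end from bonding there. Central Dmb can indeed prevent this ring from forming, probably through hindrance, which is why preparative routes install it on the lysine ε-nitrogen before phosphonoacetylation.

To mislead you, though, that failure would have to enter your score. You measure aldehyde before any closure is attempted, and both bottles face the same alcohol. The practice reaction may well give no ring without affecting your choice.

Book the one day. Give all six runs 1.2 equivalents for 90 minutes, wash with thiosulfate and bicarbonate, and compare the spectra as planned.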